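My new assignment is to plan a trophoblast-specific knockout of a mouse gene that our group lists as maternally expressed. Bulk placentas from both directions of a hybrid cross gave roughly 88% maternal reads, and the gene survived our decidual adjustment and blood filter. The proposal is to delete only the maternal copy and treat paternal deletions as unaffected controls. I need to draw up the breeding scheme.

The whole scheme assumes that trophoblast keeps the paternal copy nearly silent, and I don't think we have measured that. A dissected placenta brings along the maternal cells lining the invasion front. Their characteristic genes can look ordinary in whole decidua, so our adjustment would subtract too little and our filters would miss them.

Could that explain so large a skew? With a fraction f of transcripts coming from the dam, a biallelic gene reads (1 + f)/2 maternal. Our value needs f = 0.76, which a small, strongly expressing population could supply in either cross. In that case, my mutants and controls would both be ordinary heterozygotes in trophoblast.

Before ordering mice, I'll run in situ hybridization on intact implantation sites. Maternal border signal would make our ratio uninterpretable, even alongside trophoblast signal. The deciding test will be allele counts in trophoblast cultured from both crosses. If the bias holds, maternal deletion makes sense. If both copies are active, I must delete both. For now, I'm marking its imprinting status as open.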